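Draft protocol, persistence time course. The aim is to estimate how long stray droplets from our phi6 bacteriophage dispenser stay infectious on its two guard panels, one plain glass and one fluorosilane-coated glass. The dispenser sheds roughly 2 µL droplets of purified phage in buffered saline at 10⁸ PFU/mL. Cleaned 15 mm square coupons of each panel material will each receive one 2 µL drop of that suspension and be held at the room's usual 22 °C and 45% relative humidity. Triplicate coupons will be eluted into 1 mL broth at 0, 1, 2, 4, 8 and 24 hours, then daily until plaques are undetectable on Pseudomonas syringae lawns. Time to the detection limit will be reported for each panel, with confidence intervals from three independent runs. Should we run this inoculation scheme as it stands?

Let's start as the drop lands. It will spread on clean glass and bead on fluorosilane, so the two will probably dry at different rates and leave different deposits. As water leaves, salt concentrates and the enveloped phage encounters the air interface, both of which can affect survival. If we wanted to isolate surface chemistry, that would be a confound. But we want to know what happens to stray droplets on these panels, and we are using the real volume, suspension and room conditions. The drying difference is part of our answer, and forcing equal footprints would remove it.

Could the drop leave the coupon? Even assuming a low contact angle of 10 degrees, 2 µL spreads to only about 5 mm across, well within 15 mm. A bead could roll on the coating, but one this small normally stays put on a level surface. Any serious retention on the pipette tip would show in our time zero counts.

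Next comes elution. Dried phage might remain attached and be scored as inactive, so strictly we measure recoverable infectivity. Still, the salt deposit should dissolve readily in broth, whose peptides discourage adsorption, and nothing here suggests a large, firmly bound infectious population.

At plating, each coupon has started with 200,000 PFU. Assuming we plate 100 µL of the 1 mL eluate, one plaque represents 10 PFU per coupon, giving us about four logs of range. Time to that limit depends on the starting dose, but ours is the dose in a real droplet and is the same on both panels. Daily sampling makes a late endpoint coarser, while the early points catch rapid loss during drying, and the independent runs capture variation between days.

We can be confident that this inoculation matches the question being asked, so we should run it as it stands.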